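Cas13 is used to destroy or block chosen RNAs in the cytoplasm. Its guide RNAs, when transcribed from the standard U6 promoter, mostly remain in the nucleus. Good guides therefore score poorly, although they work better from a modified U1 cassette that gets them exported.

A fluorescent NADPH sensor shows a similar pattern, with no known mechanism. It is expressed and carries a suitable targeting peptide, yet fails to accumulate in organelles until an internal linker is shortened. Both components are present in the cell but missing from their workplace.

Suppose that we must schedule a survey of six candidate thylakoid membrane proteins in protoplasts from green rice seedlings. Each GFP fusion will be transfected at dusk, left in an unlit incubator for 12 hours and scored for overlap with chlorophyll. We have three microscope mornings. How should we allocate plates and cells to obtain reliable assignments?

Every score assumes a completed journey, and replication cannot expose a blockage that all replicates share. If the stroma detains these fusions as the nucleus detains the guides, three mornings will yield the same false negatives.

The suspect here is the incubator, so redesigning constructs is premature. Darkness permits import of Arabidopsis SCY1 but stalls its delivery to thylakoids, which proceeds in light. Whether the rice proteins behave likewise must be checked.

Reverse the seedlings' 12-hour cycle so that incubation coincides with their day. For each morning, split every transfection between growth light and darkness, using the dark plate to assess import. Score about 16 cells per condition, with stromal and envelope markers, and never pool the conditions. Where light moves a fusion onto chlorophyll but leaves the stromal marker distinct, base the assignment on the lit cells.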